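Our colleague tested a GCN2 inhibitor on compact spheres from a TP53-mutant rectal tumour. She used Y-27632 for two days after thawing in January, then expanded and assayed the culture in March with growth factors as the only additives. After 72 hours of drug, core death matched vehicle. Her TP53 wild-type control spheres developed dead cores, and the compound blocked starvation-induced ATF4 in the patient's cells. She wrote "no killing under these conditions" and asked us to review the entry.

Most people would compare drug with vehicle, check the controls and accept the negative, and that is right here.

A negative needs repeating when the dosing medium contains Y-27632, which can suppress the core death that GCN2 inhibition otherwise produces within three days. One then tests drug and vehicle with and without the supplement. Her cells last encountered it weeks before the assay, so there is nothing to wash out.

Rich medium is no objection either, because compact spheres develop internal nutrient gradients. Her responsive control shows that the assay detects killing, and the ATF4 blockade shows that the drug acts in the patient's cells. Glutamine withdrawal would be merely exploratory, since GCN2 inhibition kills starved cells in some hands and protects them in others.

The outcome fits the apparent need for functional TP53. Findings differ among labs, however, so she should test that explanation in matched wild-type and knockout cells before asserting it. Approve the entry as written, and treat growth inhibition as a separate question.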